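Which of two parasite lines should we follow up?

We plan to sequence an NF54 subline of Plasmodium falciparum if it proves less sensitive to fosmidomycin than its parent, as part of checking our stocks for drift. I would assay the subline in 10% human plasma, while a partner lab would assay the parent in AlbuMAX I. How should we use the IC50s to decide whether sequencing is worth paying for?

Most people would divide one IC50 by the other and sequence if the ratio looked large. Here the media alone could create a difference. NF54 salvages protective lipid from 10% plasma, and delipidating that plasma drops its fosmidomycin IC50 roughly threefold. You can't use three as a correction factor, and neither AlbuMAX I nor delipidated plasma is free of salvage. To gauge your plasma's influence, pair whole and delipidated portions from one donor.

Test both lines together with identical red cells, lipid source, lot and concentration. Pay for sequencing only if they reproducibly differ there.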